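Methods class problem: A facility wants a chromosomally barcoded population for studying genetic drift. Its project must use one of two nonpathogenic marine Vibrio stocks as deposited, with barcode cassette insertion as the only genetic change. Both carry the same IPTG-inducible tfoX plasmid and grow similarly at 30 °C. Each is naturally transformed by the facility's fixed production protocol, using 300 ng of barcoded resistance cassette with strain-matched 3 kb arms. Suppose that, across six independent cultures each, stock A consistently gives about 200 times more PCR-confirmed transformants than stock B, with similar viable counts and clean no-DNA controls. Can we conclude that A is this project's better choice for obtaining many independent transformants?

We want many independent insertions, and what we have measured is confirmed colonies, so let's see whether the two could rank the stocks differently. Spontaneous resistance won't explain the gap, given the clean no-DNA controls and PCR confirmation. Similar viable counts rule out A simply supplying more living cells, and consistency across six independent cultures rules out a lucky jackpot.

The strongest case for B is that A's colonies are mostly siblings. If A integrated a few cassettes early and those cells multiplied before plating, we could get many colonies carrying few barcodes. To erase a 200-fold advantage, however, A's transformants would need between seven and eight more doublings than B's. The stocks grow similarly, receive DNA under the same fixed protocol and reach similar viable counts. B would have to delay nearly all its integration until the culture had expanded about 200-fold, with A finishing at the outset, in every replicate. Modest timing differences could alter the exact ratio, but they are not a credible way to reverse it.

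Next we can ask whether the comparison is unfair to B. Each stock has matched homology arms, so neither is handicapped by the other's sequence. B might secrete more nuclease, restrict incoming DNA or respond less well to tfoX induction. Those possibilities would matter if we were explaining the difference or engineering a better host. Here we must use the stocks as deposited under the production protocol, so any such barrier is part of the performance we are choosing between.

Finally, a limited barcode pool could cap the number of distinguishable lineages, but that cap would apply to either stock and would not give B more insertion events.

We can conclude that A is the better choice for this project, with little risk that its advantage is a counting artifact, and go ahead with it under the usual protocol.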